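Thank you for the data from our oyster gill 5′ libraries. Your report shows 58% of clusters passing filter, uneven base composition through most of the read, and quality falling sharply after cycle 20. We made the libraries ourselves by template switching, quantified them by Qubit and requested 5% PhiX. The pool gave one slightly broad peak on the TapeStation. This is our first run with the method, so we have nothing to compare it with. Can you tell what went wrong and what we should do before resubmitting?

The likeliest cause is low base diversity from the shared template-switching sequence, possibly worsened by overloading. Bias through most of the read also suggests oligo artefacts or a few dominant transcripts. Before resubmitting:

1. Check the overrepresented sequences in your reads. Adapter or repeated switching oligo indicates dimers or concatemers, so repeat a 0.8× bead cleanup, or remake with a 5′-blocked oligo if they dominate. If oligo-dT primer sequence is common, test 5′ biotin-TEG on that primer too, as it may suppress those byproducts. Abundant rRNA calls for poly(A) selection.
2. Quantify by qPCR, since Qubit and a broad peak can misjudge molarity.
3. Request 20 to 30% PhiX and about 25% lower loading on a small test run.

Please send us your oligo design too. If its constant sequence ends near cycle 20, a custom sequencing primer or staggered spacers should help.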